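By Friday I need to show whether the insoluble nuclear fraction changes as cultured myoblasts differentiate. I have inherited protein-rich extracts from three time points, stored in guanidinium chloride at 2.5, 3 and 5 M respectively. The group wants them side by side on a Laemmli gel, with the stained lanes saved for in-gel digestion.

Most people would begin with ethanol precipitation, expecting guanidinium to precipitate the SDS and leave blank lanes. The detergent does precipitate, but the lanes can still resolve, and I would rather avoid redissolving these difficult proteins.

Unequal salt would make the time points run differently, so all must reach 3 M. Starting with 30 µL portions, the weakest needs 30 × (3 − 2.5)/5 = 3 µL of 8 M guanidinium chloride. The strongest needs 30 × (5/3 − 1) = 20 µL of water. After recalculating protein concentrations, I will add a quarter volume of 5× Laemmli buffer, boil, and load without delay.

The essential part comes during the run. I must stay at 80 V until I see precipitate in the wells and the front inside the stacker, giving the protein time to enter. Then I will turn off the current, wash out the wells, and exchange the running buffer to clear the blockage and surplus salt. The remaining run and Coomassie staining are routine.

Support for the procedure is thin and recovery is unknown, so I will compare patterns only and check a standard mixture with and without guanidinium in distant lanes.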